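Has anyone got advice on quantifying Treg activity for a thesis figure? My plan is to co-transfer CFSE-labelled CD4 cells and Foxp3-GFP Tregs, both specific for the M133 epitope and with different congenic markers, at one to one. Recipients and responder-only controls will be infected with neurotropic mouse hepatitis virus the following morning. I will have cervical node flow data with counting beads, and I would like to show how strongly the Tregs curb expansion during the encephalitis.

Most people would start by comparing expansion indices in the day 3 node, while the CFSE peaks are easy to fit. In your system that gives the wrong sign. M133-specific Tregs leave more responders in that node, with more diluted dye, although spleen and brain numbers are reduced. Moving to one later day is no solution, since the node count drops below control on day 4 and rises above it again on day 5.

Instead, harvest both arms on each of days 3, 4 and 5, taking cervical nodes, spleen and brain. Separate responders from Tregs by congenic marker, especially as GFP and CFSE share a channel, and use your beads to calculate cells per organ. Overlay CFSE histograms for node and spleen, where you should expect the node to show inhibited division on days 4 and 5. Fit an expansion index only if both undivided and divided cells are well represented.

Build the figure from three panels of counts against day, one per organ, with the histograms beneath, and state the strength of suppression by organ and day.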